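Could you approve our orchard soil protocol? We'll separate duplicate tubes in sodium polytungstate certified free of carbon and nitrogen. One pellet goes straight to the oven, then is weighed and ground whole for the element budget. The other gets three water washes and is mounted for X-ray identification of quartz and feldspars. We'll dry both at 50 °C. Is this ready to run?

Most people would ask about nitrogen from the reagent, but your certificate covers that.

The washes caught my eye, because a purification can send some analyte out with the waste, much as hexane used to defat a tissue extract also takes some of its ceramide lipids. For that to bias a result, the analyte has to be measured in the material that was cleaned. When a sodium-treated heavy fraction is washed three times and then combusted, roughly a tenth of the soil's carbon goes missing.

Your carbon and nitrogen, however, come from the other tube, which is weighed with its salt and never meets the wash water. Washing a separate portion is the normal way to supply an analysis that needs salt-free material, and your X-ray mounts do need it. Keep the three washes for that tube and run the protocol as written.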